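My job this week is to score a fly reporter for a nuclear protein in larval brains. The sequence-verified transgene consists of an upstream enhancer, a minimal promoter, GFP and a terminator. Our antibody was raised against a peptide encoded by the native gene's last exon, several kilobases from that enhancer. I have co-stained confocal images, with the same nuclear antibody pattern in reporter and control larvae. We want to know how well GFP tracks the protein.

Could the antibody be seeing the reporter itself? That happens when a construct keeps native coding sequence in frame with GFP and the resulting fragment carries an epitope, making overlap automatic. Here the exon encoding the peptide is absent from the transgene, and the stain looks the same as in controls. The two signals are independent, so I will count as usual. For each brain, I will score single planes and divide the double-positive count by all GFP cells for specificity, and by all antibody-positive cells for completeness.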